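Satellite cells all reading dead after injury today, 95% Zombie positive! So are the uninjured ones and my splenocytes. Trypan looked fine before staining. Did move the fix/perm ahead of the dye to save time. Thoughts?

It's the fix/perm order, and your cells were very likely fine. Zombie dyes react with protein amines and distinguish live from dead only because intact membranes keep them out. Once you permeabilize, every cell stains brightly, which explains the uninjured samples, the splenocytes and the good trypan result.

Next time, wash into plain PBS without serum, BSA or Tris, and stain with Zombie for 15 to 20 minutes at room temperature in the dark. Start around 1:500 and titrate. Wash with buffer containing protein, do your surface stain, and then fix and permeabilize for intracellular markers. To save time, you can usually add the surface antibodies partway through the Zombie incubation without washing in between.

Today's viability readout can't be rescued, because the dye is covalently bound and the cells are already fixed. You can still take a rough look using scatter, singlet and marker gates, provided the bright Zombie signal isn't swamping nearby channels. Treat that as preliminary, especially for injured muscle, where dead cells and debris bind antibodies nonspecifically.

Before using more injured mice, try the correct order on fresh splenocytes. Heat half at 65°C for five minutes or so, cool them and mix them back in. You should see two clearly separated peaks, and the mixture doubles as your compensation control.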